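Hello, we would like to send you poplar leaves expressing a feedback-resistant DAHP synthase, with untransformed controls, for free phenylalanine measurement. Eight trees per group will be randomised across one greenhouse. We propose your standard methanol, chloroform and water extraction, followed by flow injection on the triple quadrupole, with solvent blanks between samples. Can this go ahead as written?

Greenhouse position often confounds these comparisons, but you have randomised it.

Our hesitation is that the target's chemical neighbours will pass through two steps capable of altering them. Signal made this way looks authentic, and blanks miss it because they lack the starting material. In a PCR assay of bZIP60 splicing, unspliced template itself gives a spliced-size peak, probably owing to hairpins, while template-free controls stay clean.

In Arabidopsis, deregulating your enzyme builds up arogenate, which becomes phenylalanine during unbuffered extraction and again in the spectrometer. We suspect the same in poplar, which would exaggerate your transgene's effect.

Please pilot both extractions on split samples. For the alkaline one, we'll separate phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10 and take up the dried extract in 80% methanol plus 1 mM NaOH. We'll replace flow injection with zwitterionic HILIC, because fragmentation identifies both compounds as phenylalanine. If the water samples show extra phenylalanine and less arogenate, the full set must be prepared alkaline.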